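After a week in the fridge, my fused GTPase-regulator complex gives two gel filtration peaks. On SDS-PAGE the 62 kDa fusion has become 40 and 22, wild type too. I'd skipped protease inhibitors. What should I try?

A trace protease has most likely cut the linker. The fragments add up to 62 kDa, suggesting one exposed site, and cleavage of the wild type argues against your mutations being responsible. I'd make a fresh preparation, in this order:

1. Lyse cold with an EDTA-free inhibitor cocktail and 1 mM fresh PMSF. Keep 2 to 5 mM magnesium chloride throughout, since the GTPase needs it to retain nucleotide.
2. Add ion exchange between affinity and gel filtration to remove the protease, and finish within a day or two.
3. Flash-freeze small aliquots in 10% glycerol and store them at −80 °C, thawing one per experiment. This alone may solve it.
4. Leave samples overnight at room temperature with and without inhibitors, then run a gel beside a frozen control. Protection by inhibitors confirms that protease remains.
5. If clipping persists, get intact masses of the old fragments to locate the cut. Replace that stretch with a glycine and serine linker of similar length, removing lysines, arginines and bulky hydrophobic residues. If you use a protease for tag removal, check for a secondary site too.

If the redesigned fusion is still cut, purify the partners separately and mix them with the regulator in excess. Avoid using the clipped batch for activity measurements, because the partners are no longer tethered.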